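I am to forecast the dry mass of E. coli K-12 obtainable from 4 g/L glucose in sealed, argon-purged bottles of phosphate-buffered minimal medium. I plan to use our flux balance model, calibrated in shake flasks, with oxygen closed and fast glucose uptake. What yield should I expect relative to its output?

I would be applying a fit outside the conditions that shaped it, which tends to make new cases resemble old ones. Antifungal peptide doses scaled from buffer by a common factor can likewise prove excessive in medium, probably partly because salt tolerance varies.

My imported quantity is respiring cells' ATP maintenance. Charging it to fermenters would burn too much simulated sugar, so the bottles may well outyield the forecast.

I should replace it first. Fast aerobic growth gives about 70 mmol ATP/gDW/h in total, and anaerobic growth about 20, nearly independent of rate. I'll start with growth-associated maintenance near zero and the constant term near 20, then vary both. Since other groups' results are mixed, I'll check against dry mass from a trial bottle.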